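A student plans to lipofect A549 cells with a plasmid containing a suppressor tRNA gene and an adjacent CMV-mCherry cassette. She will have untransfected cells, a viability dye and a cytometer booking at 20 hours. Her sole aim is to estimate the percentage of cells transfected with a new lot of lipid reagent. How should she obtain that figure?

Count the mCherry-positive cells as a share of all live cells.

Question 1. How is the estimate calculated?

Gate on live single cells and set the red threshold with the untransfected sample. Divide the number above that threshold by the number in the live gate, then multiply by 100.

Question 2. When would this count mislead her?

It would mislead her if she took it as evidence of tRNA activity. In lipofected A549 cells, a Pol II marker on the same plasmid greatly reduces the fraction showing stop-codon readthrough, even while the marker looks healthy. Assessing that loss requires comparing readthrough across all live cells with and without the marker cassette.

Question 3. Does her aim require that extra comparison?

It does not, because she is inferring nothing about the tRNA. At 20 hours, a combined tRNA and CMV-marker plasmid gives about as many marker-positive cells as a marker-only plasmid. She should run the experiment as planned and record the red percentage as her transfection estimate.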